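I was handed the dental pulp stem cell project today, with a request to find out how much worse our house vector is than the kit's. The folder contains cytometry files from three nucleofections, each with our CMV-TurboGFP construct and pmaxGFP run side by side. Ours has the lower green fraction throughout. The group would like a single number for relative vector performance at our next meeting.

My first impulse is to divide our percentage by the kit's. But what differs between those samples? Both use CMV, yet the GFPs are only relatives. Substituting nonaggregating TurboGFP for the kit's aggregating protein dims cells, and dim cells slip under the gate. I would be charging that loss to our backbone.

So the job starts with cloning. I'll put our TurboGFP, with the same translation start context, into the kit backbone as a single gene. Calling ours A, the new plasmid B and pmaxGFP C, I have A/C = (A/B) × (B/C). The group wants A/B, while B/C belongs to the reporter.

Could I just correct the old files? No, the evidence is too sparse to supply a factor for these cells.

I'll run all three at equimolar doses on several days, gate on a nonfluorescent plasmid, and take same-day ratios of percentage and intensity. Should A and B agree below C, our backbone is fine. Should A fall below B, I'll look at the promoter and intron next.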